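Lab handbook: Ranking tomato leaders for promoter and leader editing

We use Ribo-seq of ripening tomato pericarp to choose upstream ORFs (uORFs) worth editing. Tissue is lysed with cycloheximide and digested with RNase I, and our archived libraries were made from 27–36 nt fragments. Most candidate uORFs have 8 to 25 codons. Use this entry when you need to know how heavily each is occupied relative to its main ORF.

1. Titrate RNase I to retain monosome and disome peaks, because ribosomes can queue at uORF stops. Keep 50–75 nt disome fragments for separate analysis.
2. **Excise 20–38 nt from monosomes.** This step matters most. Ribosomes with vacant A-sites leave 21–25 nt footprints, even in cycloheximide. These can be enriched near starts, and possibly at stops and in leaders, so archived libraries probably undercount short uORFs.
3. Plot both read ends around stop codons to define size classes. Genuine short footprints should be periodic, share 5′ ends with long ones and finish about 8–12 nt earlier.
4. Normalize each class separately and look for short-read enrichment at starts, early codons and stops. Tomato needs its own check, since labs disagree and the stop and leader patterns rest on one lab's evidence. Short reads are usually minor but can approach half.
5. Rank candidates by their uORF-to-main-ORF ratio of combined reads per codon. List short-only and long-only ratios too, because the bias can vary between genes.
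6. Label archived ratios with their size window, as true values are probably higher, though perhaps only slightly.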